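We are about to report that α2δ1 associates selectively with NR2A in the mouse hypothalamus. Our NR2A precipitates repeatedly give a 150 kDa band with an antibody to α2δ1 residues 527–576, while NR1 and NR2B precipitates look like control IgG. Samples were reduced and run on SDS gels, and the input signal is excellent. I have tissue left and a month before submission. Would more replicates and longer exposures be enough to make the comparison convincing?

Repeating the same probe would repeat any blind spot it has. An antibody to that region can detect α2δ1 in input and with NR2A yet miss the pool accompanying other subunits, even after denaturation. Your NR1 result is a warning, since NR2A assembles into receptors with NR1. Spend the month rescoring with separate epitopes.

First, obtain an α2 N-terminal antibody for the main readout and a δ1 antibody for confirmation. This matters more than anything below.

Second, make fresh precipitates, check that each bait was recovered, and set aside a portion of the washed beads. Distribute each reduced eluate over three gradient gels, all carrying input and IgG controls. Transfer to 0.2 µm PVDF so that you keep δ1, whose unglycosylated mass is about 17 kDa. Give each membrane one of the three antibodies, with secondaries that avoid overlapping IgG chains.

Third, denature the saved beads for 10 minutes at 100°C in pH 7.7 phosphate buffer with 0.5% SDS and 1% β-mercaptoethanol. Once cool, bring octylthioglucoside to 0.65% to counter the SDS. Digest with PNGase F at 37°C for 18 hours beside an enzyme-free sample, and apply both α2 antibodies. Expect genuine α2 to move from 140–150 kDa to roughly 100 kDa.

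Fourth, capture uncropped, unsaturated images. Log anything around 75 kDa separately, as it may be a breakdown product.

Fifth, make the calls. Reproducible N-terminal and δ1 signals above IgG mean association, regardless of the 527–576 result. A negative call needs a well-captured bait and no signal from any probe.

Finally, compute the 527–576 signal over the N-terminal signal for each precipitate. Rerun with N-terminal intensities matched to check that uneven ratios are not simply a detection limit.

If all three subunits pass, report a shared association. This antibody discrepancy is not widely documented, so let your own blots decide. Propose interference by sugars only if digestion restores the absent signal.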